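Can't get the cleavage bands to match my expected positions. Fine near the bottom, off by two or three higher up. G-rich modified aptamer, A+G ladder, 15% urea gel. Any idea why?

My best bet is band compression, because G-rich fragments can fold even in urea once they are long enough. Heat samples in at least 80 percent formamide at 95 °C for three minutes, load promptly, and run the gel at 50 to 55 °C after prerunning. Remove potassium beforehand by precipitating and washing twice with 70 percent ethanol.

Next comes the modification. If it is aminoallyl-dU, recount before rerunning anything. Unlike thymine, it gives bands in both A+G and DMS lanes, so each one you overlook puts your count out by another band. Don't assume other modifications do this. Any added group can also slow every fragment containing it, so against an unmodified ladder the error accumulates up the gel. Make the ladder from the same labelled, modified aptamer.

The third possibility is miscounting, as upper bands merge on a 15% gel and A+G leaves gaps at C and unmodified T. Add a G lane and load a second set an hour or two later, so both regions resolve.

To tell these apart, mark where the offset begins. Bunching at a G run suggests folding, while steps at modified residues implicate the modification. If sample and ladder bands align with each other but disagree with your count, trust the ladder's pattern of purines plus any aminoallyl-dU. Different end chemistry is unlikely, since that matters most near the bottom.

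Should the mismatch survive a hot run with a matched ladder, try a gel containing 7 M urea and 30 to 40 percent formamide, or label the other end to read that region from shorter fragments.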